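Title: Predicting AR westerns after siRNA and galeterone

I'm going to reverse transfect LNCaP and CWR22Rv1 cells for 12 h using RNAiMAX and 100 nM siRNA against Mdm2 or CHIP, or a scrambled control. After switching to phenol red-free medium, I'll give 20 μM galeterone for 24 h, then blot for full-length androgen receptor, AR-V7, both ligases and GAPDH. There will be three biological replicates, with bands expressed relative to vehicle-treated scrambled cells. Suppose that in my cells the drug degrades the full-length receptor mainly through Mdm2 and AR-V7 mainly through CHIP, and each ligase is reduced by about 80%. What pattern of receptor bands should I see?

Let's start with what a band measures, which is the receptor remaining after synthesis and degradation. Size and a variant-specific antibody let us separate full-length receptor from AR-V7, but a stronger band needn't mean we blocked the drug. Knocking down a ligase could raise the starting level. If that ligase had no role in galeterone's action, we would still see the same fractional drop from that higher baseline, so vehicle lanes for each siRNA are useful. Over this short knockdown, a baseline rise large enough to mimic strong rescue is unlikely.

Could we hide a real rescue? The remaining 20% of ligase could sustain some degradation, and Mdm2 loss can activate p53 and lower receptor expression, particularly in LNCaP. These effects would have to cancel most of the protection to change our pattern. With the main route cut by about 80%, partial rescue is more likely.

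So with scrambled siRNA, we expect galeterone to deplete full-length receptor in both lines and AR-V7 in CWR22Rv1. With Mdm2 siRNA plus drug, full-length receptor should recover substantially towards the vehicle level in both lines, while AR-V7 stays low. With CHIP siRNA plus drug, AR-V7 should recover substantially in CWR22Rv1, while full-length receptor stays mostly depleted. Neither rescue needs to be complete. LNCaP should show essentially no AR-V7 in any lane, each targeted ligase should fall to about a fifth of its matched control, and GAPDH should stay even.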